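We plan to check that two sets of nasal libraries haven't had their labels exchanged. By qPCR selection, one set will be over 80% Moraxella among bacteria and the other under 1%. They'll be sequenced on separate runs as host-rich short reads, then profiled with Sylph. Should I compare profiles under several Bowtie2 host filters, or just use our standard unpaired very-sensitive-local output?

Best answer: People will mention index hopping, but it can't move reads between your separate runs.

The more interesting feature is that you'll judge a mixture after heavy filtering. Trace components are vulnerable to that, because losing a little support makes them undetectable. Your settings can cut nasal Sylph richness by about two-thirds, possibly by discarding bacterial reads and possibly by clearing false calls caused by human ones. Anyone comparing species counts needs to measure that effect on their own samples.

Your species lists may well shrink too. To mislead you, though, the filter would have to make a dominant organism look rare, or the reverse. Its losses fall mainly on scarce species, and overall composition barely moves, so it won't bridge the gap between 80% and 1%. Use your standard output, sum the Moraxella abundances, and match each set to its label.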